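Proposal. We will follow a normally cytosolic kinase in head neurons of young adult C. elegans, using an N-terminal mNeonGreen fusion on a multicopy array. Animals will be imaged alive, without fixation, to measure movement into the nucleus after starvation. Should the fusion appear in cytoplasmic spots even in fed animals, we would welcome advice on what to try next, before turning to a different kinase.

Review. Fixation artefacts, the first suspect for unexpected spots, cannot arise in living animals.

I would focus on the fact that the kinase is only ever seen with one partner attached. Such a partner contributes its own chemistry, which can make a sound subject look unusable. A FLAG tag, possibly because of its charge, can keep a peptide from being cyclised by a perfectly active enzyme, and exchanging the tag rescues the reaction. Here the fluorophore could cluster a soluble kinase, and you would abandon a good project.

In these cell bodies mNeonGreen forms largely immobile foci by itself, despite being monomeric in vitro. Because weaker foci persist at single copy, diluting the array or switching ends may leave you no wiser. Instead, rebuild with monomeric EYFP (A206K), which stays diffuse alone, and compare both fusions at similar expression, ideally single copy. Include unfused mNeonGreen with the same promoter, level and age. If that control has similar spots and the EYFP fusion has none, continue with EYFP.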